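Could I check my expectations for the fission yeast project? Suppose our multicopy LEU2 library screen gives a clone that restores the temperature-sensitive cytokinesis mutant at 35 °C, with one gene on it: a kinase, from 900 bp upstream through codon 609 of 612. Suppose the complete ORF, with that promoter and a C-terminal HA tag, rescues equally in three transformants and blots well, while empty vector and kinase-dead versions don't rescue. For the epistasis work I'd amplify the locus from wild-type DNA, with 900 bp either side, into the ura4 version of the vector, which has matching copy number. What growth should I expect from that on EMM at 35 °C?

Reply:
Your controls make a good case that extra kinase activity suppresses the mutant. Three transformants argue against a chance chromosomal suppressor, and the kinase-dead result ties rescue to catalysis. What remains is whether the new plasmid supplies the same activity.

The marker swap would ordinarily deserve attention, since budding yeast LEU2 complements weakly in fission yeast and can select for more copies than ura4 does. You have matched copy number, however, so that explanation drops out, assuming the host carries the appropriate ura4 mutation and the other supplements are supplied. The promoter is also settled, because the same 900 bp has already worked twice.

The other end of the gene is less secure. The library clone lacks the last three residues, while the tagged version keeps them but buries the terminus under HA. Neither has a free native C terminus, and presumably neither has the native 3′ UTR. Their agreement therefore cannot tell you how the untouched gene behaves. A terminal degron or targeting signal could be disabled by either truncation or tagging, and a destabilising RNA element would be missing from both. Your new construct would restore all of these, potentially lowering the dose or moving the kinase away from the relevant substrate. The good blot describes only the tagged protein.

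Still, most kinases tolerate small changes at their extreme end without gaining a new function, and library inserts end wherever the DNA happened to be cut. A single clone stopping at codon 609 is only weak evidence that the screen selected for truncation. Ordinary dosage suppression remains the simplest explanation.

I would expect growth on EMM at 35 °C similar to that of your existing rescuers, with odds of roughly three in four, and a real risk of weak or absent rescue. Before building the epistasis strains, spot a few transformants of the sequenced native construct beside the HA version and empty vector, so that the later comparisons rest on a plasmid you have seen work.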